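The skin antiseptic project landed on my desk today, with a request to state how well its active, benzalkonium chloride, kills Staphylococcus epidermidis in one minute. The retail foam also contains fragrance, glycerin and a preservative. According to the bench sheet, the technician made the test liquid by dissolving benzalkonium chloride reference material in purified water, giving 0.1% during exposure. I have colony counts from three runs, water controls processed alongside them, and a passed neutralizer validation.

Can I assign these counts to the compound? I would hesitate if they came from the foam. Other ingredients in a finished product can hold back a cationic surfactant, with aromatic or hydrophobic anions the first suspects, and the product then makes its active look weaker than it is. However, the bench sheet says that the bacteria met reference material dissolved in water. Nothing else from the retail recipe entered the tubes, so this is already a direct measurement of the active, and I need no extra experiments.

I will convert the colony counts to CFU per mL, allowing for dilution and plated volume, and take log10(water control / treated) for each run. The neutralizer passed, so I can trust the one-minute contact time. I will give the mean and standard deviation, or a lower bound based on the detection limit if the plates were blank. My summary will report this as the activity of 0.1% benzalkonium chloride against S. epidermidis under our test conditions.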